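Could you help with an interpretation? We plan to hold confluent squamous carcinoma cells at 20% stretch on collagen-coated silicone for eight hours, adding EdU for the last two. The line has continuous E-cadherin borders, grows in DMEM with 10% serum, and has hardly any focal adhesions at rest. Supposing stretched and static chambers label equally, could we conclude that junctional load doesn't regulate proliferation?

Your membrane pulls on two structures, and you want to draw a conclusion about one. Whenever a treatment reaches a readout by two routes, you measure their combined effect, and opposing effects can look like none.

Here the second route is attachment to collagen. Stretch can activate growth-promoting focal adhesion kinase (FAK) there, even in cells with barely visible adhesions at rest. This probably offsets inhibition from the junctions, so equal labelling could lead you to dismiss a real effect. Results differ between labs, and junctional load stimulates some epithelia, so test your own line.

Repeat the comparison with FAK inhibited in both stretched and static chambers, from two hours before stretch until fixation. Start with 10 µM PF-573228, and check by basal phospho-Tyr925 staining that stretch activates FAK and the drug prevents it. Include vehicle pairs, and run control and α-catenin knockdowns under the inhibitor. If masking is occurring, the stretched-to-static EdU ratio should be near one with vehicle, fall with inhibitor, and return towards one when α-catenin is also depleted.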